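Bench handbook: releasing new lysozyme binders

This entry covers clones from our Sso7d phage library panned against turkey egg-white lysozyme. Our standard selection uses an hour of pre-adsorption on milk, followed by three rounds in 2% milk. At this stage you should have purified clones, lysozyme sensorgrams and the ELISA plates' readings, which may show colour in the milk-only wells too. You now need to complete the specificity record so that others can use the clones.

The blocker contains a structural relative of the target, α-lactalbumin. Clones that bind it as tightly as lysozyme can survive our milk steps, and a serum albumin control would miss them.

1. Check all blockers for relatives by fold, because sequence searches can overlook them.
2. Review each round's milk-only signal, because high background may indicate cross-reactive phage.
3. Always test purified bovine α-lactalbumin first, because nobody knows how often depletion fails. Note its calcium state, which affects conformation.
4. Titrate against it and lysozyme in twofold steps from about 0.08 to 10 µM. Go lower if responses saturate, since a plateau cannot define Kd.
5. Test serum albumin and cytochrome c at 10 µM to reveal general or charge-driven stickiness.
6. Run unselected Sso7d against everything to show whether binding was acquired.
7. Record Kd(α-lactalbumin)/Kd(lysozyme) with orientation and model matched, because both affect apparent affinity. Mark constants above 10 µM as approximate.
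8. Withhold clones with ratios near one, because they do not discriminate. Consider another blocker and counter-selection with α-lactalbumin, then measure again.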